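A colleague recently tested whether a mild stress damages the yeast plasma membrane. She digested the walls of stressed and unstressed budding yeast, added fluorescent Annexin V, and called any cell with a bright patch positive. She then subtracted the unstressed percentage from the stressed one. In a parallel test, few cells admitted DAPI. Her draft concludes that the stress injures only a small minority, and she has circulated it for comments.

Neither measurement supports that conclusion yet. Bud scars bind Annexin V without any stress, so a mother cell that gains a wound was probably positive already, and subtraction erases her injury. Any shift in the proportion of mothers distorts the difference further.

The existing images lack a scar marker and cannot be corrected. She should repeat the staining, add Calcofluor white, and image through each cell. Chitin rings identify scars, whose patches must be omitted. Chitin spots form at wounds, so their patches stay in. The figure to report is the percentage of all scored cells with a patch outside scars, with lysed or uniformly bright cells listed apart. Scar binding is not widely documented, so she should confirm it in her unstressed sample.

Low DAPI entry may simply reflect fast, calcium-dependent resealing. She should incubate undigested cells with DAPI for 15 minutes, with and without stress, each with and without 20 mM EGTA. Chelation can turn a small positive minority into a majority. A rise requiring both treatments supports wounding, although EGTA may also sensitize cells.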